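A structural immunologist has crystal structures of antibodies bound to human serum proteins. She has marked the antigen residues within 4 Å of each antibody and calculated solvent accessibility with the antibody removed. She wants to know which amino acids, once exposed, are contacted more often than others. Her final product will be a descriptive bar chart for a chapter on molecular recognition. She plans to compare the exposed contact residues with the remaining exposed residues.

A hasty decision to add the protein cores to this comparison would make lysine look attractive to antibodies simply because it usually lies outside.

Buried residues do belong in the background when amino acid log-odds are summed over spatial neighbourhoods to predict epitopes and the predictor is judged over every residue. Much of its power then comes from the difference between surface and core composition, and a separate exposure term does not fully replace that signal.

Here, however, the question concerns residues that are already exposed, and the product is a description. No predictor has to rank contacts above buried positions, so her planned comparison is the right one.

Apply the same accessibility cutoff to both groups. Down-weight redundant antigens, count each amino acid, add pseudocounts, and convert the counts to frequencies. For each amino acid a, plot log[p_exposed contact(a)/p_other exposed(a)]. Obtain intervals by resampling whole antigen families, since related proteins are not independent observations. Expect modest bars, because epitopes differ only weakly from other surface, and state the cutoff in the caption.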